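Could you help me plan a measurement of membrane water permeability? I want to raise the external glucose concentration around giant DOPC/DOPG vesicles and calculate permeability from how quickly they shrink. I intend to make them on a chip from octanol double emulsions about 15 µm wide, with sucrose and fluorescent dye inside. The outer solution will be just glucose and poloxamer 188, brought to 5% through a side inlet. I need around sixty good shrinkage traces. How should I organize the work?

Secure your supply of intact, oil-free vesicles before setting up the shrinkage assay. Your recipe has no glycerol, and raising poloxamer to 5% after such droplets form can rupture nearly all of them as the octanol leaves. The oil still detaches, so watching separation won't tell you whether you have anything to measure. Some labs do get intact vesicles at 5% without glycerol, for unknown reasons, so begin with your own chip.

1. Add a membrane label and make two small batches, at 5% and 0.1% w/v, delivering poloxamer identically.
2. Count dye-filled vesicles with and without oil caps separately. Scarce vesicles, loose oil drops and a bright background together mean rupture.
3. Keep 5% if it supplies enough oil-free vesicles. If both batches burst, examine osmotic balance and handling.
4. If only 5% bursts, adopt this entire salt-free recipe, with no side addition. Use 0.1% poloxamer and 0.5 M glucose outside, and 0.02% poloxamer and 0.5 M sucrose inside, both at pH 7.6. Use 25 mg/mL 2:1 DOPG:DOPC in octanol. Make the droplet diameter 1.2 times the separation channel's height, and allow about 30 seconds there at roughly 1 mm/s.
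5. If caps linger, slow the confined flow, or increase the lipid concentration or DOPG share. A one-minute spin at 2,000 × g clears some remaining samples, with slightly more variation in size.

For the assay, record each vesicle's starting radius, apply a small glucose step quickly, and film the response. Calculate permeability as P = |dr/dt| / (Vw × Δc), where dr/dt is the initial rate of radius change while the vesicle is still nearly spherical, Vw is water's molar volume and Δc is the osmolarity difference.

An oil cap changes the area available for water transport, so take all sixty traces from vesicles that you have confirmed are dye-filled and oil-free.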